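What happens when a model is told part of the answer? To calibrate a voltage-sensitive dye, researchers may calculate cell voltages from borrowed ion permeabilities. Overstated sodium and chloride values squeeze the voltage scale, and the dye's fitted sensitivity grows to compensate.

To map where remembered dots drift within an image, researchers may specify the number of attracting points. Too few, and distinct regions get merged and misplaced. Either way, the estimates bend around the instruction.

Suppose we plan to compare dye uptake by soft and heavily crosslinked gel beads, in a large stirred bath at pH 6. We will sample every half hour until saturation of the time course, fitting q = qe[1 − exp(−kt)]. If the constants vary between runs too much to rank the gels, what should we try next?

Before adding replicates, match the parts.

| Case | Imposed | Distorted |
|---|---|---|
| Voltage dye | Permeabilities | Sensitivity |
| Memory | Number of points | Their positions |
| Gel beads | One phase, starting at zero | Possibly k |

Any fast initial uptake would push k upward, and variation in that burst could masquerade as variation in k. Replication would then sharpen a biased answer. For gels, this needs checking.

In plastic particles, an early diffusion transient can inflate a zero-forced constant up to about tenfold and reverse rankings, even when the fit looks good. Sample the gels from the first minutes, keeping depletion below 10% and uptake within the linear isotherm range. Fit q = qe − (qe − q0)exp(−kt), with q0 free and (0,0) removed. If the suspicion is right, q0 should be substantial and k should fall. In that case, model the transient explicitly before ranking the gels.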